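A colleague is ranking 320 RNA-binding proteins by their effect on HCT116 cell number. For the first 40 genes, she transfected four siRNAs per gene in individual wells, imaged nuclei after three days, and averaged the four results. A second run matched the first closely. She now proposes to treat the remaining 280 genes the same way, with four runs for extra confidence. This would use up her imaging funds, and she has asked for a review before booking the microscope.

The telling detail is that all 4,480 proposed wells go to the same four sequences per gene, and their individual results are then averaged away. Her matching runs show that the assay is steady. They cannot show that the effects belong to the intended genes, because off-target silencing, usually the dominant error, repeats just as faithfully.

For a ranking, four siRNAs delivered together can be as reproducible as the average of four delivered apart. Duplicate pools would cover the remaining genes in 560 wells.

That has not held in every laboratory, and her first 40 genes offer a convenient check. She should run them twice as pools, and also measure them with independent siRNAs from another vendor, averaging those into a reference. She can then correlate each format with the reference and bootstrap the difference over genes. Low correlations are normal, and so few genes will reveal only a large gap, so she may want to extend the subset. Unless singles clearly come out better, I recommend this revision.

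1. Combine the four siRNAs at 5 nM apiece, assuming her usual single-siRNA dose is 20 nM.
2. Screen all the pools in two independent runs, using their agreement as quality control. Drop the third and fourth runs if it is good.
3. Transform each count as y = log2(count + 1), and standardize against the library wells of the same plate with z = (y − median)/(1.4826 × median absolute deviation). Most genes on a plate must have little effect, which deserves checking because many RNA-binding proteins are essential.
4. Rank the genes on the average of their two z values.
5. Move the freed funds to previously unused sequences, tested individually, beginning with the best candidates.

The last step supplies the confidence she wanted, since different sequences can expose a false hit that repetition would only reinforce.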